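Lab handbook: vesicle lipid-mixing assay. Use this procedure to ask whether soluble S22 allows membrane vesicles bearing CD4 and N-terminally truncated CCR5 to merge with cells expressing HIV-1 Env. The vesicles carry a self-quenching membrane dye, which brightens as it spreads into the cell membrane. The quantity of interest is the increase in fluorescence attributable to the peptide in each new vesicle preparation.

1. Divide the preparation between two schedules. In cell–cell fusion, a cool hold with S22 improves rescue severalfold for at least one Env, so testing only at 37°C could miss activity. The benefit has yet to be shown for vesicles.
2. For the first schedule, add 200 μM S22 as vesicles and cells are combined. Do not let them dock first. In the cell assay, peptide given for just the final 30 minutes does little better than no hold.
3. Keep the mixture for 2 h at 27°C, then 2 h at 37°C, without washing. The gain in cells depends on time with peptide during the hold.
4. For the second schedule, use the same dose directly at 37°C for 2 h, so that dose cannot explain a difference.
5. Include no-peptide and no-Env samples in both, because dye can transfer without fusion.
6. Record fluorescence from mixing onward, since lipids might mix before warming. Compare endpoints at the same temperature, subtracting each schedule's no-peptide value.
7. If the hold clearly increases peptide-dependent mixing, make it routine, with S22 from the start. If not, leave it out.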